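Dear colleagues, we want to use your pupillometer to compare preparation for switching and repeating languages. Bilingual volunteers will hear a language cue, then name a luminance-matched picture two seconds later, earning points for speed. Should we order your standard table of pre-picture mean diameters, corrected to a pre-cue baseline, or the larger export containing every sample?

Reply: The choice matters because your volunteers can time their effort to a deadline, and you are watching through something that responds slowly. In that arrangement, the readout's speed can change well before its level has moved much.

Preparation for a switch probably starts shortly before the picture, leaving the pupil little time to enlarge. Our table could therefore make switching look no more demanding than repeating, and you couldn't recover the difference from it.

Order every sample and calculate dilation rate, generally the better index of preparation for a predictable target. Fit a line to each speaker's condition averages from about 700 ms before the picture until 300 ms after. Since naming may have its own timing, check where the all-condition average starts its last climb, and lock that start before comparing. Keep mean diameter as a secondary outcome.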